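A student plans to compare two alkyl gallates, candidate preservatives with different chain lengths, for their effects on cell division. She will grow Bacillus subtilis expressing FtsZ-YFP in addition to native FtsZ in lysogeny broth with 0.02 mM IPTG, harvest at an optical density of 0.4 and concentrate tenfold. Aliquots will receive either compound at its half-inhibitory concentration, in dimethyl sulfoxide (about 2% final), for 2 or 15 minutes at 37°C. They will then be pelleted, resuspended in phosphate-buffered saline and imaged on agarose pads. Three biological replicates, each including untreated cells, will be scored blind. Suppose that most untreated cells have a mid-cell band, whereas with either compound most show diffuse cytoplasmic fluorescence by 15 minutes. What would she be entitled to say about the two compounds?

My first question is whether the solvent could do this, since the controls are untreated. Two percent DMSO is about 0.28 M, but it crosses membranes within seconds, so any osmotic disturbance is brief compared with 15 minutes. Bacillus generally grows and divides at this level. To explain the result, DMSO would have to remove most rings, which I find unlikely, although a vehicle aliquot is easy to add.

Next I consider oxygen. At an optical density of 4, there is roughly 1.5 g of dry cells per litre, consuming perhaps 0.3 mM oxygen per minute against a dissolved supply of 0.2 mM. An unshaken aliquot could run out in about a minute, lowering the membrane potential that helps anchor FtsZ through FtsA. However, the untreated cells keep their bands. Provided they share the same waits and spins, handling alone isn't responsible, though it could sensitise the cells.

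Finally, what does ring loss tell me? FtsZ subunits exchange in roughly ten seconds, so 15 minutes allows around ninety turnovers, ample for either direct or indirect disruption. The suspension contains very roughly 100 µM membrane lipid, and the gallate doses are plausibly tens to hundreds of micromolar. Even partial uptake could therefore load the membranes enough to depolarise them and disperse FtsZ. The longer ester will also partition more strongly, so half-inhibitory doses measured in dilute cultures needn't remain equivalent here.

I think she can say that both compounds, at the tested doses and under these conditions, disrupt mid-cell FtsZ localisation in most cells within 15 minutes. That doesn't establish that either binds FtsZ or inhibits growth primarily through division, and it doesn't rank their potency. If she wants a mechanism, I would next measure membrane potential and permeability at the same times, with a depolariser such as CCCP for comparison.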